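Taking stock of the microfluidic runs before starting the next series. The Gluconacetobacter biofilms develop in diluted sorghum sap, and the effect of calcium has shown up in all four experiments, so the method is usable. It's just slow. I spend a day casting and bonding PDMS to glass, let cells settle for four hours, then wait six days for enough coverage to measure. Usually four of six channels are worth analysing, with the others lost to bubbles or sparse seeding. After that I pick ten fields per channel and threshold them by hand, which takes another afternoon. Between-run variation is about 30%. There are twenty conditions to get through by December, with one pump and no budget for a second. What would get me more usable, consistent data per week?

I'd move the twenty conditions into a plate screen and save the microfluidics for confirming the best three or four. At four usable channels a week, twenty conditions in triplicate would take fifteen weeks before controls.

Use glass coverslips in 24-well plates with 1 mL of your diluted sap, or glass-bottomed plates if you have them. Seed for four hours, rinse, then shake gently and replace the medium daily. Run three wells per condition on three separate dates, with low and high calcium on every plate. Gluconacetobacter tends to form a pellicle, so lift that off and image only what is attached to the glass. First try calcium alone, imaging on days two, four and six. If the effect reproduces, use the earliest day that shows it clearly.

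If the effect needs flow, get more channels from the pump. A homemade multi-syringe holder may work on a syringe pump, or you can run extra chips from gravity reservoirs. Avoid splitting one line, because growing biofilm diverts flow between branches. Either way, cast and bond several weeks' chips in one session.

To rescue the lost channels, degas the chips under vacuum for 20 to 30 minutes before priming, equilibrate the medium at run temperature and add a bubble trap. Seed from cultures of the same age at a fixed OD, starting around 0.5 or a few times your current density. Cellulose clumps make seeding erratic, so grow the inoculum with about 0.1% cellulase and wash it out thoroughly. Denser seeding may also shorten the six days.

If coverage stays sparse or slow, try a coating, since xylem bacteria in sap can attach poorly to bare glass and PDMS. Carboxymethyl cellulose coupled to dopamine mimics the vessel wall, but takes about a week to make. Apply it at 20 mg/mL in water with 20 µL of 1 M NaOH per mL, overnight at 37°C, then rinse. It may not help Gluconacetobacter and could bind calcium, so first compare coated and bare coverslips at both calcium levels, with cell-free blanks.

Replace hand thresholding with a Fiji macro, using fixed field positions and exposure, and one thresholding method checked against your old images. That saves the afternoon and removes selection bias. Finally, freeze one batch of sap for the whole series and compare each condition with its same-run control. Variation of 30% is ordinary for biofilms, and matters much less with run included as a block in the analysis.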